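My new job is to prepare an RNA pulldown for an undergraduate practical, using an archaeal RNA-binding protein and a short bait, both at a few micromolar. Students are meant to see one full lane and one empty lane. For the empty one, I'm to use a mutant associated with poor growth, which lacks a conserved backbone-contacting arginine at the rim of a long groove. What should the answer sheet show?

I'll pencil in two similar bands. Losing one such contact can leave recovery almost intact despite a severe cellular defect, as with UPF1's isolated R843C helicase domain. My own view is that the neighbouring contacts take up the slack. Since labs disagree on the outcome, I'll rehearse the class protocol with both proteins, with and without RNA on the beads, and compare recovery against input. The sheet won't mention affinity unless I measure Kd. If the mutant stays above background, I'll use RNA-free beads for the empty lane.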